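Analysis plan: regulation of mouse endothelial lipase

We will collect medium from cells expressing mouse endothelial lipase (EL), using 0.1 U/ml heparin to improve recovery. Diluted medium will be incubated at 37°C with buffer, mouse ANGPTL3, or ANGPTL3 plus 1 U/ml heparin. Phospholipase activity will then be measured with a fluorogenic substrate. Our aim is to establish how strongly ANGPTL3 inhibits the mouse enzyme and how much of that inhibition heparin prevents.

The design requires a fourth arm, EL with heparin alone, sampled at every time point. At 1 U/ml and 37°C, heparin can block ANGPTL3 while shortening the half-life of soluble human EL by roughly 40%. Compared with buffer after half an hour, a completely protected sample could therefore appear about 40% inhibited. Scaling to starting activity would leave this error intact.

1. We will calculate the heparin remaining from collection and equalize it across arms, aiming for 0.008 U/ml or less. A heparin-free harvest will show whether this residue affects stability.
2. Medium will stay on ice until the four arms are moved to 37°C, since ANGPTL3 works poorly at lower temperatures.
3. Aliquots taken at 0, 5, 10, 20, 30 and 60 minutes will be read at room temperature, where decay is much slower. Activity will be the linear fluorescence slope minus the blank slope.
4. For each arm, we will regress ln(activity) on time, omitting values near background. The slope is −k, and the half-life is ln(2)/k. For curved plots, we will interpolate the time to 50% activity. Comparisons will stay within each preparation.
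5. At each time, inhibition without heparin will be 1 − (ANGPTL3 arm / buffer arm). Inhibition with heparin will be 1 − (combined arm / heparin-only arm). These are the primary outcomes.
6. A buffer aliquot will receive heparin just before reading. An immediate fall will suggest assay interference, whereas a gap that requires incubation will indicate faster inactivation.

We will conclude that protection is complete if the two heparin curves overlap, even if both lie below the buffer curve. Evidence for the faster decay is limited to unpurified human enzyme at one dose, and its mechanism is unknown, so our own controls will determine whether mouse EL shares it.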